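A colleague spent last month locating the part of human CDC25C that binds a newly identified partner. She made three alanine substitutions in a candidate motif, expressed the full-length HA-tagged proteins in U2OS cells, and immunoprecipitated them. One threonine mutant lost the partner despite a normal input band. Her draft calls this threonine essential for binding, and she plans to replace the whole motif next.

The word "essential" may give a contact role to a residue that the interaction can do without. CDC25C is restrained by phosphorylation at S216, and a substitution elsewhere could increase that modification and suppress binding indirectly. A normal input band would not reveal this, and replacing the whole motif would carry the same ambiguity.

Her next constructs should be S216A alone and S216A combined with each substitution, once she has verified the numbering. She should process these alongside the original four and detect HA, partner and phospho-S216 in the precipitates. The S216A lane checks the antibody's specificity. After normalising to precipitated HA, she should use wild type as the reference for singles and S216A for doubles, because relief of inhibition alone may strengthen binding.

If the threonine mutant is more phosphorylated and S216A rescues it, the draft should describe a probable regulatory effect, although the rest of the motif could still bind. Incomplete rescue leaves both explanations open. Without rescue, a contact remains plausible, pending a folding check.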